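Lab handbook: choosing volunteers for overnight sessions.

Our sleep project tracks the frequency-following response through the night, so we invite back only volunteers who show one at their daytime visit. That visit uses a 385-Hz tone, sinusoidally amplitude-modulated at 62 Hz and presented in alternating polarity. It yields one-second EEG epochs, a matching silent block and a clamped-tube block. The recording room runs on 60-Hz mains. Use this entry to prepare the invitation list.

1. Accept a response at any of 323, 385 or 447 Hz. These are the carrier and its two sidebands, and none coincides with a mains harmonic. Screening at 385 Hz alone would turn away healthy people whose only detectable peak is a sideband.
2. Subtract one polarity average from the other, then transform the whole second unpadded. Summing would erase all three targets.
3. Express each target's power relative to the mean of 20 neighboring bins. Leave out multiples of 60 and 62 Hz, since hum and envelope harmonics inflate the noise estimate.
4. Require at least one ratio above 4.54. This is the F(2, 40) threshold at 0.05/3, which allows for having three chances to pass.
5. Score both control blocks identically. Silence estimates false positives, while clamping reveals leakage, which can imitate sideband responses.
6. Invite those who pass with clean controls, noting the frequencies for overnight tracking. Recheck sideband-only responses at bedtime, because little is known about their repeatability.
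7. Review noise and trial counts before logging anyone as "not detected." Explain that this result does not establish a hearing problem.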